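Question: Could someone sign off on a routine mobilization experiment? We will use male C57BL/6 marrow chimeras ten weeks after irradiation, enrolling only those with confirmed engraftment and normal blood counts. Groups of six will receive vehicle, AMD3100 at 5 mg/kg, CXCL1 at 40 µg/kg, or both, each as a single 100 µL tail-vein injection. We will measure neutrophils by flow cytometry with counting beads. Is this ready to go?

Best answer: Incomplete marrow recovery is the usual concern with chimeras, and your enrolment criteria deal with it. What remains is an assumption common to factorial designs, that two acceptable treatments make an acceptable joint treatment. Each can change how the body copes with the other, so the combined arm is a new exposure, and its timing is as much a part of it as its doses.

In your fourth group, one injection means that both agents reach the circulation together. You could finish with three healthy groups and no survivors in the one that the experiment was built around. At exactly these doses, simultaneous AMD3100 and intravenous CXCL1 can kill mice quickly, wild-type controls included. This rests on limited evidence, mainly from chimeras like yours. The mechanism is unknown and experience varies between labs, so you need a local check.

Rewrite the schedule so that AMD3100 goes in first and CXCL1 follows 20 minutes later, which has caused no apparent harm. Two syringes used back to back are no substitute. Give the other groups vehicle injections on the same timetable, and state which injection is time zero.

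Run a few animals ahead of the cohort, with humane endpoints settled and someone watching continuously after CXCL1. If they show distress, stop and reconsider dose, route and interval. Bleed before dosing and at one, two and three hours. Expect about 10 to 14 times baseline, at most about double the response to one agent, and proceed once the pilot mice remain well and outdo both single treatments.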